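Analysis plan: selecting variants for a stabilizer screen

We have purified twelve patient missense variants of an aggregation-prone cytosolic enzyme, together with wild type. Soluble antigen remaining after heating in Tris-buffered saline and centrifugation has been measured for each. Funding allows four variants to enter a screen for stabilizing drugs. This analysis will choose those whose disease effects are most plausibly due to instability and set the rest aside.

All existing curves come from dilute buffer, whereas the drugs must work in crowded cytoplasm. Because crowding promotes self-association, an apparently normal variant may be unstable there, and selection from these data alone could discard a good candidate.

Before excluding any variant, we will reassay all twelve alongside wild type at 250 μg/ml, both with and without 30% (w/v) Ficoll 70. Triplicates will be heated for two hours at each temperature, cooled, and adjusted to one low Ficoll concentration before centrifugation. Signals will be scaled to the same protein kept at 4°C in the same medium.

We will fit midpoints and estimate each variant's offset from wild type in each medium, plus the Ficoll offset minus the buffer offset, all with confidence intervals. A clearly negative offset in either medium will confer eligibility, and eligible variants will be ranked by their Ficoll offset.

The frequency of concealed defects is not established, so any seen only in Ficoll will be checked by titration and against dextran and sucrose. Unselected variants will not be labelled benign, since this assay does not test folding in cells.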